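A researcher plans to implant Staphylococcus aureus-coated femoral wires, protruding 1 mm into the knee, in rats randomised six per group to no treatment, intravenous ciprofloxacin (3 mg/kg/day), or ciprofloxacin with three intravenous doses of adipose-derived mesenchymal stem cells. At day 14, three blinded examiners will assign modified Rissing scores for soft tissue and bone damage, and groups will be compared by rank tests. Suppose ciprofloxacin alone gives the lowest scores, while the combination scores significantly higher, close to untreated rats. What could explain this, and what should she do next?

Let's first ask whether scoring could create this pattern. Grading by eye is noisy, but the examiners are blinded, so their inconsistency should fall across all groups and mostly blur differences. To produce this result, errors would have to push the combination animals consistently upwards. That is unlikely, and we can check that each examiner ranks the groups alike.

Next we ask what the combination rats receive besides stem cells. They get three extra injections, suspension fluid and possibly traces of culture medium. Handling and a small volume of fluid are unlikely to erase nearly all of an antibiotic's benefit. With washed, sterile cells, the cells themselves are the likelier cause, although a matched vehicle belongs in the follow-up.

Then we consider what the score measures. Mesenchymal cells can dampen neutrophil and macrophage responses, and at this modest ciprofloxacin dose, control of an implant biofilm probably depends considerably on host defences. Weakening them could allow more bacterial growth and destruction. Alternatively, infused cells can provoke inflammation and clotting, adding damage without adding bacteria. Both would be real harm, but the score cannot distinguish them.

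So we take the result as evidence that adding these cells worsened tissue damage under this regimen, with impaired infection control as our leading hypothesis. It does not show that they inactivated ciprofloxacin or that the combination equals no treatment. She should next obtain quantitative cultures from sonicated wires, bone and joint tissue, alongside histology, micro-CT and local cytokines, and check the cell preparation for sterility and endotoxin. The repeat should cross ciprofloxacin with cells or matched vehicle, which adds a cells-only arm. Higher bacterial counts with the combination would support impaired clearance and justify checking drug levels and isolate susceptibility, whereas similar counts with worse damage would point to host-mediated injury.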